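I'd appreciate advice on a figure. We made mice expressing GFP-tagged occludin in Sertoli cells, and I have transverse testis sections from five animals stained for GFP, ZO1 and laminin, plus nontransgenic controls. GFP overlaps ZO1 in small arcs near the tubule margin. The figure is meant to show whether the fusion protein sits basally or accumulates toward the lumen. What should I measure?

Arcs like these arise when the blade crosses a junctional mesh lying parallel to the tubule wall. They cause trouble when read as proof of continuity, which requires face-on imaging of whole tubules. Your figure concerns position between the basement membrane and the lumen, so your sections are the appropriate material.

Choose several round tubule profiles per mouse, covering different stages, and image them with constant, nonsaturating settings. Estimate GFP background from the nontransgenic controls. Draw evenly spaced radial bands from the laminin signal to the luminal edge, and express distance as a fraction of epithelial height.

Define the basal zone with GFP hidden, extending from laminin through the basal ZO1 signal. Divide background-subtracted GFP in that zone by the total across the epithelium, then average within each mouse. Show all five values beside a representative image and the GFP and ZO1 intensity profiles.

If the measurements agree with your impression, state that the fusion protein is concentrated basally with ZO1.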